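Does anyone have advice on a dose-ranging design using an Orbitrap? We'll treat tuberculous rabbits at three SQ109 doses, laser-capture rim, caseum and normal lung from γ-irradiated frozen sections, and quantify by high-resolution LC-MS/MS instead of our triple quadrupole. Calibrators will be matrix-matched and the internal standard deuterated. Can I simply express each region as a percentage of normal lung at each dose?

Rescale first, because changing detectors can't recover drug that never reaches the extract. Relative to homogenates, this preparation returns around 10% for cellular lesions and 40% for normal lung, even with good technique, so rim percentages shrink about fourfold. At each dose, homogenize matching unirradiated tissue from the same animals. Multiply each region's readings by that tissue's average homogenate-to-capture ratio. Without caseum homogenate, use the lesion multiplier, though nothing guarantees it fits. Try plausible higher and lower multipliers, and report only the caseum conclusions that stay the same.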